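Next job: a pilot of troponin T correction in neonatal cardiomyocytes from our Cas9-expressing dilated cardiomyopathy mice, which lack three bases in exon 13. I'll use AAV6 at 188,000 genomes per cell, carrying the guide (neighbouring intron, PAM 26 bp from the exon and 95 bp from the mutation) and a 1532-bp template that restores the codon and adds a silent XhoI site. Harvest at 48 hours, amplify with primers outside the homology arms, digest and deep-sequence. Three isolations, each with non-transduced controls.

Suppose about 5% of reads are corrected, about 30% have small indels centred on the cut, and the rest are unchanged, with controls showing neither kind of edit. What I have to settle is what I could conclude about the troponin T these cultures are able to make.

I could conclude that the cultures now carry a small share of alleles, about 5%, encoding normal troponin T, while roughly 95% still encode the protein lacking one amino acid.

The corrected reads reflect genomic editing, because primers outside the arms exclude free template and the controls show no such reads. XhoI digestion should give a correspondingly faint cleaved fraction.

Could the 30% with indels have lost coding sequence, lowering troponin T? Cas9 cuts three bases from the PAM, roughly 20 to 30 bp from the exon here. A deletion centred there would need to span roughly 40 to 60 bp to reach it, whereas these are small, and most Cas9 indels involve only a few bases. Longer deletions should be too small a minority to alter the picture, so I would count the indel alleles as still mutant in their coding sequence.

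The 5% describes alleles, so it is not a measurement of corrected cells or protein. At 48 hours, most troponin T in the sarcomeres will still predate the edit.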